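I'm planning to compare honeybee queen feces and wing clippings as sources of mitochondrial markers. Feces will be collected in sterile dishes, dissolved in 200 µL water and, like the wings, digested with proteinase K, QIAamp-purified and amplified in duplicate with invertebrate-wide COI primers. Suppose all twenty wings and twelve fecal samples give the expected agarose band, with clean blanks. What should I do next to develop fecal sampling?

A band of the expected size shows that something in the extract carries an amplifiable target. Invertebrate-wide COI primers give similarly sized products from many species and sometimes amplify microbial DNA, and clean blanks cannot reveal templates that arrive with the sample. To overturn the result, however, foreign DNA would have to supply the main product in many of the twelve positives. Queens eat mostly glandular secretions, shed their own gut cells and are here defecating into sterile dishes, so mite or other arthropod DNA should be scarce. Gut microbes are more plausible competitors, but generally match these primers less well. An occasional false band is possible, while twelve are unlikely.

A subtler concern is DNA from the workers that feed the queen. This is harmless when they are her daughters or sisters, since they share her mitochondrial haplotype, but could matter with unrelated nurses or cage attendants. Her own cells probably dominate, and the wings provide a direct check.

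Assuming twenty fecal samples were tested, the likeliest reading is that feces yield honeybee mitochondrial DNA less reliably than wings, at 60% against 100%. The next step is to Sanger sequence the twelve products and their paired wing products, confirming species and haplotype agreement before scoring them as successes. Most should match, although a match only excludes worker DNA where the attendants' haplotype differs. Then work on the eight failures by amplifying fivefold and tenfold dilutions, alongside aliquots spiked with wing DNA. Rescue by dilution or a suppressed spike indicates inhibition and calls for a stool-type cleanup. A normal spike points to scarce or degraded template, which calls for prompt freezing, more material, a smaller elution volume and a shorter, Apis-specific amplicon.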